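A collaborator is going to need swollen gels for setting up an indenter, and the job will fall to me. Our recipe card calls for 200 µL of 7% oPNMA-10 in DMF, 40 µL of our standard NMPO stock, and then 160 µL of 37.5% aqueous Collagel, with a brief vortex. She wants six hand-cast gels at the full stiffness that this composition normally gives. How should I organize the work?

I should make all six exactly as the card says, with the peptide added last. Order of addition matters for these gels when K₂HPO₄ supplies the base. In that version, a short vortex of peptide into base and oligomer leaves the gel weaker, and the remedy is to blend peptide and phosphate for half a minute or more, until clear, ahead of the oligomer. Our card uses NMPO, for which direct mixing performs just as well as premixing. She will get the stiffness she expects from the ordinary procedure.

My bench sequence will be as follows.

1. I'll label six flat-bottomed glass vials and get the stocks ready. Six gels take 1.2 mL of oligomer, 240 µL of base and 960 µL of peptide, and I'll allow a little extra for pipetting.
2. For the first gel, I'll combine 200 µL of oligomer with 40 µL of the NMPO stock.
3. I'll add 160 µL of Collagel and vortex briefly. In the resulting 400 µL, that makes 15% peptide and 3.5% oligomer.
4. I'll stand the vial on a level surface to set, then move to the next. NMPO gels firm up within a few minutes, so each should be vortexed as soon as its peptide is in.
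5. I'll give the set gels two days of drying in room conditions, followed by a day at 600 mbar.
6. I'll wash them in phosphate-buffered saline over three days and keep them wet for the handover.

If I cast on a Tuesday, the gels move to reduced pressure on Thursday and into saline on Friday. I'll tell her to book the indenter for the following Monday.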